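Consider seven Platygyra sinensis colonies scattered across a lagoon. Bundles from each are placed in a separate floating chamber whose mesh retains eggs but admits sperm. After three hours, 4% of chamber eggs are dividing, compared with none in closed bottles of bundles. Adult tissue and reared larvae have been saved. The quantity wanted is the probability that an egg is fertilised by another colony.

Each egg meets sperm from its own bundle and, possibly, sperm from elsewhere. Ignoring parthenogenesis, total fertilisation is therefore F = S + X, where S is the selfed proportion and X the outcrossed proportion.

Subtracting the bottle value C gives F − C = X + (S − C). This equals X only if bottles reproduce the selfing in chambers. They need not, since colonies may differ in compatibility and selfing can emerge hours late. The delay rests on limited evidence, and recounting at six hours checks for it. Thus C = 0 leaves X anywhere between zero and 4%.

Inheritance supplies the missing information. Where a mother is heterozygous, two of her gametes carry different alleles half the time. Selfed larvae consequently keep about half her heterozygous loci and gain no new alleles, whereas another father contributes alleles she lacks.

Genotype the adults and n larvae at several hundred SNPs, allowing for error, and count k outcrossed larvae. Since k/n estimates X/F, we obtain X = F × k/n.

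When k = 0, solving (1 − p)^n = 0.05 gives an upper limit near 3/n for the outcrossed fraction p. Shared mothers make that limit optimistic.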